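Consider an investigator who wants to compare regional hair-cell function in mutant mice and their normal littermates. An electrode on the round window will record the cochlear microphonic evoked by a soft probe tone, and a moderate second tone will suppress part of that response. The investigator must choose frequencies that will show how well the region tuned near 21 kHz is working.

The quantity to measure is the residual, R = A − B, where A and B are the complex probe-frequency responses without and with the suppressor. In chinchillas, R reflects function near the suppressor's place, and the intuitive choice of nearly equal tones makes it small. Phase cancellation among local currents is a likely cause. For a 4-kHz probe in that species, a suppressor at 2.1 times the probe frequency yields roughly 10 dB more signal.

The suppressor is therefore chosen first. Here it is set to 21 kHz at 55 dB SPL, and a separate speaker delivers the probe at 21/2.1 = 10 kHz and 30 dB SPL. Results are plotted against suppressor frequency.

In mice, this place assignment is provisional and the gain needs checking. Try close and wide spacing at several neighboring frequencies in two or three healthy ears. Estimate noise from half the difference between repeats, and require residuals more than 6 dB above it. If both spacings fail, improve the electrode or averaging before calling any ear impaired. If one reliably passes, use it, and if both pass, use the 2.1 ratio.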